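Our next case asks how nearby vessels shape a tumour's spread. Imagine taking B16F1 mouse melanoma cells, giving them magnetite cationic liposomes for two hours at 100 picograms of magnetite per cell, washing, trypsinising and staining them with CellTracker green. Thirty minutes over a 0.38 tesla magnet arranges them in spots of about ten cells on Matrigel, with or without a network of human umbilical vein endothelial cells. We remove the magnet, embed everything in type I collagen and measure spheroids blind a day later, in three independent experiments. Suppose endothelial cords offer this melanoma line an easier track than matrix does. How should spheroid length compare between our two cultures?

We begin with spots of about ten cells, so both cultures start with clusters of similar size. Once we remove the magnet, their shape depends on how the cells adhere and move. With matrix alone, they have no preferred direction and should stay fairly compact. Where a cluster touches an endothelial cord, cells can move along the easier track and draw the cluster out.

We might ask whether the magnetite harms the cells enough to obscure this. Iron oxide delivered briefly at this level is generally well tolerated, and both cultures receive the same loading. A modest effect on growth would be shared, and over one day elongation depends largely on migration. The label would have to nearly immobilise the cells to erase the contrast, which we have no reason to expect.

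We therefore expect longer spheroids on average in the endothelial culture. Those on or beside cords should stretch along them, while those far from cords should resemble the short, rounded spheroids in matrix alone.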